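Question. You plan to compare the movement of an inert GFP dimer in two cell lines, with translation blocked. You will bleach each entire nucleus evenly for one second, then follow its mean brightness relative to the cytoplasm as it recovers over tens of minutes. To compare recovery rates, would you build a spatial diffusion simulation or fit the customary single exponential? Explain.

Model answer. New synthesis might seem a concern, but translation is blocked. Fitting one rate does raise the possibility of a hidden slow minority skewing it. After a spot bleach, a slow few percent can lower the fitted nuclear D without altering the fast D. That pool is found by some laboratories only, so spot experiments need their residuals checked against a realistically timed model.

The artefact requires recovery to be governed by diffusion within the nucleus. Here the entire nucleus is bleached, leaving no internal dark spot to refill. Recovery reports passage through the envelope, which takes far longer than internal mixing even at 1 µm²/s. Fit the single exponential to the nuclear-to-cytoplasmic ratio, and compare the resulting exchange rates between lines.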